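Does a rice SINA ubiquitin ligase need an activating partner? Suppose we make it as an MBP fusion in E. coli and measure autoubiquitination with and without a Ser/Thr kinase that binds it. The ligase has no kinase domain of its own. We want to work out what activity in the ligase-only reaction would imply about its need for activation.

Bacterially made protein can already carry activating Ser/Thr phosphate, as Arabidopsis SINA2 does. Therefore write starting activity as A = U + P, where U is activity without phosphate and P is the phosphate's contribution, possibly zero for the rice protein.

Omitting kinase measures only A. Lambda phosphatase treatment estimates U, so mock-treated minus phosphatase-treated activity estimates P. Removing the phosphatase and adding kinase with ATP tests whether the loss reverses, while phospho-Ser/Thr blots show whether phosphate tracks activity. We will therefore judge the partner's role from equal amounts of as-purified, mock-treated, stripped and rephosphorylated ligase.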